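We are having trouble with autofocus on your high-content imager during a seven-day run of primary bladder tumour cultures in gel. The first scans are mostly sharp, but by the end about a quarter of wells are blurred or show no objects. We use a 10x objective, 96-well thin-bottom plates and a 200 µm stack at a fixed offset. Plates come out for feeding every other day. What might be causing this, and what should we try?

My best bet is that the gel is changing shape over the week and carrying the cells outside your 200 µm stack. Hardware autofocus usually finds the plate bottom, so it can lock correctly while the fixed offset misses the sample.

Check the focus log, then scan three bad wells and one good well from the plastic through the full gel depth, roughly 1 to 2 mm in 25 µm steps. Take a low-magnification view of each whole well too. That should separate these causes:

1. The gel has contracted, thinned or swollen. You'll find sharp objects at another height, or pulled to one side. Extend the stack to cover them with 100 µm of margin, using 15 to 20 µm steps, or use a 4x prescan to locate them if available. If contraction is marked, reduce the seeding density or increase the Matrigel concentration, if that's your base. If the gel contains collagen I, any fibroblasts in the culture may be pulling on its fibres, so try a few wells of 4 mg/mL Matrigel alone and check that they hold their shape and grow to day 7.

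2. Feeding has lifted or removed the gel. It will be floating, folded or missing, often starting just after a feed. Change half the medium slowly at the wall, using warm medium and keeping the tip well above the gel.

3. Autofocus is missing the plate surface. Expect focus errors or jumps in the recorded height, with objects still where they should be. Clean and dry the underside, reseat the plate, and check the plate definition, especially bottom thickness. Allow 20 to 30 minutes in the warmed imager before scanning, and widen the search range if needed.

4. The cells have settled or migrated onto the plastic. They will be sharp below your first plane. Start the stack at the bottom, and next time plate over a thin, cell-free gel layer.

For the next run, use the taller stack from day 0 and review a quick scan after each feed. Don't score empty images as dead cultures. If clearly visible, attached samples still fail, send technical support the logs, plate type and example stacks.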